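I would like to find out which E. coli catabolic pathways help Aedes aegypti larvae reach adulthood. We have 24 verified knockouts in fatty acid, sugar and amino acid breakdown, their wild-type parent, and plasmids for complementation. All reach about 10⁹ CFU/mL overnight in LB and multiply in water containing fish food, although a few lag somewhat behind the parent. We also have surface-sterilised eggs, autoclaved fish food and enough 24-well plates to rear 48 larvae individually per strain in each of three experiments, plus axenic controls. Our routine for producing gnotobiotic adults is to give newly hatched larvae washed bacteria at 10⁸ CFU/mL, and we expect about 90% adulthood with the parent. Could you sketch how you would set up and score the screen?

The screen can only reveal a pathway if the larvae depend on the bacteria using it in the well, so I would first ask whether your routine creates that dependence. Carried-over LB could feed the larvae, but washing deals with that. Mutants might fail to establish, but all of yours multiply on fish food.

That leaves the cells themselves. Larvae are filter feeders, and 10⁸ CFU/mL is a tenth of the density of your overnight culture. It is a meal of protein, lipid and vitamins made in LB, where none of the deleted pathways was needed to reach full yield. It may also be near the density that the food can support, so the bacteria would hardly have to grow. A mutant that is poor at converting fish food into what larvae need could then give 90% adulthood anyway. I cannot be sure this would happen, but it is a serious risk, and it would make 24 negative results uninterpretable.

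Since every strain grows in the rearing medium, you can start low and have nearly all the bacterial biomass made there. The cost is that the lagging strains may delay larvae simply by being scarce. That is a real contribution of the pathway, but you will want to distinguish it from an effect at equal abundance, which requires colony counts.

I would therefore inoculate washed cells at about 10⁴ CFU/mL, after one short run confirming that the parent still supports good development from that dose. Rear 48 larvae per strain individually on a fixed ration, spread across coded plates, with parent and axenic controls in each of the three experiments. Plate water from a few wells per strain on days one, three and five. Record death, pupation and emergence daily to a fixed cutoff, and compare both the proportion reaching adulthood and time to pupation with the parent, treating experiment as a block and correcting for 24 comparisons. Call a pathway a hit when its defect repeats and complementation rescues it at that same low inoculum.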